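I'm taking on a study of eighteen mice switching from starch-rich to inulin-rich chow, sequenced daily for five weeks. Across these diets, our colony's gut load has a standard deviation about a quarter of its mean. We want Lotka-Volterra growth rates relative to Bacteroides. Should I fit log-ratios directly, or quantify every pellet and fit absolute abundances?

Log-ratios would commit me to a simplification, constant load, and a badly wrong simplification warps the remaining estimates. Forcing two historical population expansions into a one-expansion model, for example, can yield a respectable fit and a misleading date.

The gut version needs large swings, signalled by a variance of mean-scaled load around 1 or greater. Then growth rates can part company entirely with absolute estimates, probably by taking on the omitted effect. Perturbation effects stay closest and interactions fairly close, although load enters only through interactions.

My variance is a quarter squared, or about 0.06. That is far below 1, in just the sort of mouse diet experiment where the two fits agree well. Quantifying every pellet would add little, since we want only differences from Bacteroides. I'll fit log-ratios with ridge, tune on held-out mice, and report those differences.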